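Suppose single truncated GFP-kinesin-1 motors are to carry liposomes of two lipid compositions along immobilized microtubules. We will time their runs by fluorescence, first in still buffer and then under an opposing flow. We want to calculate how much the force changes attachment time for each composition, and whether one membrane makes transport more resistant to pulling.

Let B, C and L be mean durations for bare motors, free liposomes and pulled liposomes. Then L/B = (L/C) × (C/B), so the two possible force effects agree only when C/B = 1.

That equality can fail. Trailing 3 kb DNA gives a ratio loosely estimated at 1.5 for at least one truncated kinesin-1. Liposomes need their own test.

For each composition, label the membrane in another color, film carriers alongside bare motors, fit with one minimum duration, and bootstrap C/B. Unless it is tightly centered on 1, report both L/B and L/C.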